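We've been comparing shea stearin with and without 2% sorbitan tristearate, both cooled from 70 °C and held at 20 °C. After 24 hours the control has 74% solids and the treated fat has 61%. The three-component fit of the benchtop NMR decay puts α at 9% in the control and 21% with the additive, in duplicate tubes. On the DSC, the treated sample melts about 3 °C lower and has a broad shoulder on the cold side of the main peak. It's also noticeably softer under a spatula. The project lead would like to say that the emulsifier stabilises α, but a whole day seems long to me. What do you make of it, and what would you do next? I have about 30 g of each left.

My bet is that the additive slows the transition to β, leaving more γ or β′. Shea stearin's α should melt in the low to mid 20s °C, far more than 3 °C below β. A three-component fit can invent this much α, including the control's 9%, because the α term absorbs whatever its single β/β′ shape misses.

1. Check the shoulder's temperature by heating unmelted samples from 20 °C at 5 °C/min. Melting above 30 °C argues against α.
2. Repeat the crystallisation with 5 g of each and run powder diffraction at 20 °C after 1 hour, 24 hours and 7 days. Look for α near 4.15 Å, γ near 4.7 and 3.9, and β near 4.6.
3. Follow solids alongside. If they converge, the effect is a delay.
4. Check the fitted α time constant, T in exp[−½(t/T)²]. Around 8 to 10 µs, rather than 11 to 13, suggests misassigned signal, though these cocoa butter values may shift for shea.

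For now, say "slows solidification and appears to delay polymorphic transformation".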